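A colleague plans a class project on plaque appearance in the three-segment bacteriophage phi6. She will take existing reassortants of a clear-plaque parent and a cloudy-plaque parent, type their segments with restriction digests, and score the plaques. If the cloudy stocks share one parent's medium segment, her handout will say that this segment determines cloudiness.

Sequence the scored stocks and both parents across all three segments before writing that sentence. In egg-grown influenza A vaccine reassortants, digests occasionally miss a second parental version, and nearly all stocks carry amino acid changes. Phi6 merits the same check, since either could masquerade as a segment effect. Look for mutations, and for double peaks at several sites distinguishing the parents. Then score independently derived, sequence-verified clones. Name the medium segment in the handout only if cloudiness follows it and no shared mutation explains the pattern.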